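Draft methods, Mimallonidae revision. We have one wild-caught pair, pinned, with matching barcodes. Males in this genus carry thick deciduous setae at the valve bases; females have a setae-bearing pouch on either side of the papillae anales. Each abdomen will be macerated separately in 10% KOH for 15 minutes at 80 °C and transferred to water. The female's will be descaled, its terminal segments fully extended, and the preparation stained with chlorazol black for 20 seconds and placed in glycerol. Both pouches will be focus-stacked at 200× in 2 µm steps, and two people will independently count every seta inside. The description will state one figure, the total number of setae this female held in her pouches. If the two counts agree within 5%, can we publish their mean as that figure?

Let's start with what our two counters will see, which is whatever setae remain visible in the pouches after hot KOH, transfer, descaling, extension and staining. Both use the same images, so their agreement tests the counting, but anything lost beforehand is missing from both totals.

Could the imaging mislead us? Overlap can hide setae, although 2 µm steps at 200× should resolve thick ones reasonably well. Brief staining is unlikely to obscure them, and fifteen minutes in KOH should leave sclerotized setae intact. Separate maceration also rules out male setae drifting across in a shared bath. If the pouch setae are firmly socketed, then, our method looks reasonable.

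But do we know that they grew there? The males have deciduous setae at the valve bases, which lie against the female's terminal segments during mating, just where her pouches are. She was caught wild and may well have mated. Some or all of her setae could therefore be his, lying loose, and a count of shafts would not tell us. The matching barcodes support conspecificity but say nothing about this. Transfer is only our inference, yet it matters because maceration could free loose contents, and descaling and full extension could then sweep or squeeze them out. We could get two identical counts of a half-emptied pouch, with no second female to try.

So we should not publish the mean on the strength of 5% agreement alone. We can be confident of that, even though we cannot say that loss will occur. Before maceration, we should photograph the undisturbed pouches and check whether the visible setae are socketed or loose and like the male's. We should then keep and search every bath and the dissection dish, counting any escaped setae that match the pouch contents along with those still inside. That gives us a total held by this specimen if the strays can be assigned, and otherwise a figure we report as a minimum.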